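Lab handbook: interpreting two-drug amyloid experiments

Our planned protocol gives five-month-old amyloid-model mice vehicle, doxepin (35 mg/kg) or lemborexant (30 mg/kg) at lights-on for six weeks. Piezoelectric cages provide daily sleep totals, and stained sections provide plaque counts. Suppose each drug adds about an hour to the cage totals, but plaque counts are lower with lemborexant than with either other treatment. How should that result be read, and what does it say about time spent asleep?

Read it as a plaque effect for which sleep duration is still a possible cause. Piezo cages infer sleep from movement and breathing, and under this regimen they can overstate it more with doxepin than with lemborexant. Quiet wakefulness may be responsible, but the cause is unsettled. Follow these steps before calling the groups sleep-matched.

1. Report the plaque comparisons with vehicle as usual. They do not depend on how sleep was scored.
2. Fit a subset with EEG/EMG electrodes and allow 5 days of recovery. Brain and muscle signals distinguish sleep from waking and separate the sleep stages.
3. Record vehicle and both drugs for 3 days each, at the protocol's doses and dosing time. This is essential, because agreement in untreated mice cannot reveal an error that varies by drug.
4. Balance the order and leave washouts long enough to clear each drug, starting from 3 days. Otherwise, sequence or carryover could pass for a drug effect.
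5. Run piezo at the same time, so that both methods see the same animals under the same conditions.
6. Score wake, NREM and REM in 10-second epochs, and tabulate by hour and by light and dark phase. The overestimate is especially marked in the dark, and doxepin does add real sleep at some hours. Daily totals hide both facts.
7. Calculate bias = piezo sleep − EEG sleep for each animal, treatment and phase. Comparing each drug's bias with vehicle's shows how much of its apparent hour is error.
8. Put a confidence interval on the between-drug difference in EEG sleep. Keep the match only if it excludes differences that are substantial relative to the gain. An interval reaching forty minutes fails against a one-hour gain, even if it includes zero.
9. If the drugs differ substantially, try adjusting doses by EEG and recheck, since adjustment may not succeed. If the estimate is imprecise, add animals or mark the match unconfirmed.

Unless the doses that produced the plaque result pass step 8, write "piezo-estimated sleep" and do not rule out duration.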